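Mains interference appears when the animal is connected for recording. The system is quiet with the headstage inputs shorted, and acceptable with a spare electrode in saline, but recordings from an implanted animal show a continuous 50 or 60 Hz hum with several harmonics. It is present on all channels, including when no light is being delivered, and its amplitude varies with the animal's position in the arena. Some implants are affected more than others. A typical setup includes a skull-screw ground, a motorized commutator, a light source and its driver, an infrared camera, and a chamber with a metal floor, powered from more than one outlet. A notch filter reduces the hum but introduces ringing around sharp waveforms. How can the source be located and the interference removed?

The likeliest cause is a high-impedance ground or reference connection on the animal. The body picks up mains fields, and a poor connection prevents the amplifier from rejecting them. That fits hum on every channel that varies with position and implant. A floating metal floor or nearby power supply is the next suspect, followed by a ground loop.

Turn off the notch filter, display a live spectrum, and track the mains peak while changing one thing at a time.

- Compare a good and a bad implant using the same cable and location. Check the ground and reference pins, and confirm that the reference is connected or tied to ground. Under brief anesthesia, add a temporary ground through a subcutaneous needle or saline-soaked tail pad. A large drop implicates the implant ground, so clean or repair its accessible connections.

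- Connect the metal floor to amplifier ground. If paw contact then causes artifacts, cover it with thin plastic.

- Unplug the commutator motor, light driver, camera, infrared illuminator and room lamps in turn, at the wall, since switched-off equipment can still couple noise. Move offenders away or run them on batteries. Bypass the commutator once to test its ground contact.

- Power the rig from one strip and run a single ground lead from each metal structure to a common point. Disconnect trigger and USB cables in turn to reveal loops, and isolate any that matter. Never remove a protective earth.

If hum remains, surround the arena with grounded copper mesh and shorten any leads before the headstage. For existing recordings, subtracting a quiet channel or the common median works well for spikes but can remove shared field potentials. For those, fit and subtract mains sinusoids estimated outside the response window, which avoids notch ringing.

In future implants, use two ground screws touching dura, solder their wires beforehand, and check continuity before cementing.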